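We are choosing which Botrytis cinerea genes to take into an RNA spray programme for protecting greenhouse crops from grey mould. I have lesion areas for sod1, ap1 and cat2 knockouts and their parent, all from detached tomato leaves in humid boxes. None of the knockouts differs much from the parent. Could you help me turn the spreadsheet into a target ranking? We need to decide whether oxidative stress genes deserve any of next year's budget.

Each lesion in your spreadsheet comes from a contest between a strain and one particular kind of leaf, so a deletion registers only if that leaf makes the gene matter. Detached tomato can leave detoxification mutants looking nearly normal when attached leaves of other hosts expose them. Your ranking could therefore discard good targets, including AP1, whose loss can reduce disease on most hosts. Get these data first.

1. Verify that independent transformants agree and that germination and growth are normal without stress.

2. Run every strain at once on tomato, attached bean, attached Nicotiana benthamiana and attached Arabidopsis. Add your intended crop. Allow three runs, five plants per host and three or more inoculations per plant and strain.

3. Use 100,000 conidia/mL, ungerminated, since germlings tolerate oxidants better. For tomato and bean, pipette 20 µL in Gamborg's B5 with 25 mM glucose. Arabidopsis needs B5 with 50 mM glucose and 0.3% agar. For N. benthamiana, cover 10 µL of bean medium with a spore-bearing water-agar plug.

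4. Read at 48–60 hours. Deduct droplet area, then divide by the parental mean from the same host and run. Keep lesion frequency too, since preventing lesions matters for a spray.

5. Fit strain, host and strain × host, with run and plant accounted for. If the interaction is supported, rank targets within hosts, giving priority to your crop. A null result applies only to the assays used.

6. Check the mechanism on wild-type and RBOHD activation-impaired Arabidopsis, avoiding the knockout's altered growth and hormones. The parent gains a little too, so estimate R = (mutant/parent on impaired plants) / (mutant/parent on wild type), with its confidence interval. R above one supports preferential rescue. Complete rescue is unlikely.

Support for which hosts reveal most is thin, and detachment or inoculation format may contribute. Compare attached and detached tomato, and pilot your own cultivars before committing the budget.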